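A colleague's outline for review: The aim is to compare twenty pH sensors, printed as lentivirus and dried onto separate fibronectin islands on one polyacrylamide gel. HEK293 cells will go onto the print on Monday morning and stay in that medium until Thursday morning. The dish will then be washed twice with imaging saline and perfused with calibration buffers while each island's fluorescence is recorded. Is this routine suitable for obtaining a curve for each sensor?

Each island's curve comes from cells that settled there and took up the printed vector. Rinsing such arrays before seeding or just after attachment increases cross-contamination between islands. In this outline, however, the first wash comes on Thursday, three days after plating, and established HEK293 arrays tolerate washes and perfusion at two to three days. The saline washes and calibration buffers can therefore stay. Record on Thursday as proposed, apply the usual exclusion of unusually bright or discordant sub-regions, and fit a curve for each sensor.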